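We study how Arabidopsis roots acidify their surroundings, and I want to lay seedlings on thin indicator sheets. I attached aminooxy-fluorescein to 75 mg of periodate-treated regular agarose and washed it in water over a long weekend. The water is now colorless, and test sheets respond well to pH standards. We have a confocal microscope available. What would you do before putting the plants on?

I would remove the unreacted fluorescein that is probably still inside. Water can leave a large share behind for weeks, and free dye responds to pH standards too. It could then migrate or enter roots, distorting your maps.

1. Reserve a scrap. In dim light, rinse the rest on a solvent-resistant filter with 50 mL water, 75 mL acetone and 2.5 mL DMSO.
2. Dissolve it entirely in 10 mL DMSO, then add acetone until solid stops appearing.
3. Filter, rinse with 50 mL acetone and steep overnight in 100 mL acetone. Don't shorten this or the dissolution.
4. Filter, rinse with 25 mL water and 50 mL acetone, and air-dry for two days.
5. Recast at 1.5% using boiling water. Bleach several 10 µm spots and image them for about 500 seconds, continuing one for 1–2 hours.

Divide the brightness each spot regains by the brightness it lost. The plateau estimates the mobile fraction, which colorless washes cannot tell you. Your scrap should recover. Add seedlings once the purified gel shows no detectable recovery, repeating the cleanup if necessary.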